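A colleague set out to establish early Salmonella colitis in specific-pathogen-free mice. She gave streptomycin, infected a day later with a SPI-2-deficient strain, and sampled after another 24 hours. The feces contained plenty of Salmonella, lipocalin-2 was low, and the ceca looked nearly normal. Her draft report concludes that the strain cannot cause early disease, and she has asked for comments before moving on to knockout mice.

The conclusion is premature, because the pretreatment is the first suspect when colonization is high and inflammation is low. Streptomycin opens the gut to Salmonella, but the community it spares can leave a SPI-2 mutant causing very little day-one colitis, even with SPI-1 intact. Ampicillin reduces total bacterial density about as much while leaving different organisms, and lipocalin-2 can be around a hundred times higher. The precise trigger is unknown.

She should repeat the work with ampicillin, under her approved animal protocol, as follows.

1. Confirm that the strain is already ampicillin-resistant, for example through an existing bla-marked plasmid. Residual drug could suppress a sensitive strain, making this regimen unsuitable.
2. Give each mouse a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. This is the change that matters most.
3. Collect feces just before infection and check that lipocalin-2 is low or undetectable.
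4. Infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic.
5. One day later, look for about 10^9 CFU/g feces and lipocalin-2 well above the 200 ng/g inflammation threshold. Confirm colitis by cecal histology.
6. Keep pretreatment identical across compared groups, and use littermates for the knockout work. Otherwise, microbiota differences between colonies can pass for genotype effects.

This advice rests on limited work at one institution, with the tissue findings coming from gasdermin D-deficient mice, although the lipocalin-2 effect does not need that genotype. She should therefore pilot it in her own colony at her intended endpoint. The pilot should use her exact strain, since plasmids can alter virulence, and the new results should not be pooled with the old.

Streptomycin may still suffice for wild-type Salmonella at 24 hours or later. A strain lacking both secretion systems should cause little inflammation with either drug.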